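An early sign can look healthy while the process it announces fails further along. Consider pancreatic organoids being coaxed back into making digestive enzymes. Two drugs start the conversion, and markers of the unwanted duct state fall. Leave the drugs in, and those markers still look encouraging, yet enzyme gene expression lags, for unknown reasons. The early sign vouches only for the early step.

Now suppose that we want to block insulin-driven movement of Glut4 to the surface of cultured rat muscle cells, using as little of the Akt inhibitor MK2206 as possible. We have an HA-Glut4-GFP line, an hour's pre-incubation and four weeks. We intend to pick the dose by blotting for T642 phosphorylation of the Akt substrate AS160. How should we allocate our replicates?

Notice that we would be replicating an intermediate, and repetition cannot cure an intermediate's optimism. Like the duct markers, the band reports progress, while surface Glut4, like enzyme expression, is the goal. We could consistently reject doses that already work.

In mouse adipocytes, MK2206 can stop translocation with much of that phosphorylation remaining, so chasing a blank lane overdoses the cells. Nobody knows why, reports conflict, and in muscle it is only a suspicion. Spend your replicates testing it. Run at least three independent titrations from 0.01 to 10 µM, with and without insulin, measuring surface HA/GFP in about 50 cells per condition. Select the lowest dose that returns translocation to basal, and reserve the last week for checking that drug-resistant Akt2-W80A restores the response at that dose.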